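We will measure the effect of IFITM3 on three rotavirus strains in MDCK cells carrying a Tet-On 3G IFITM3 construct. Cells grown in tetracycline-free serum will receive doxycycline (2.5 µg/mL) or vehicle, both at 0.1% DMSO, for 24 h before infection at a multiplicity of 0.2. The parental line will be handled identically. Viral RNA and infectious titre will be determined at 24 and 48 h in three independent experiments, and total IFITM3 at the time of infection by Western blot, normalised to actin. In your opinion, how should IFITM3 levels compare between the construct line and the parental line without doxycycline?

Without doxycycline, your two lines share the medium, solvent and handling, and differ in the integrated construct and their selection history. The solvent could in principle alter endogenous IFITM3, but 0.1% DMSO for 24 h is a mild exposure, and both lines receive it. To distort this comparison it would have to affect one line substantially more than the other. DMSO does not activate the Tet transactivator, so any small effect should cancel.

Basal transcription from the construct would not cancel, because only one line carries it. However, the 3G promoter is designed for very low background, and tetracycline-free serum removes the usual source of unintended induction. High copy number or an unfavourable integration site can still produce some leak. This would be most visible if endogenous IFITM3 is scarce or your antibody recognises the introduced protein better than the canine one. A faint extra band is therefore possible, but nothing you describe points to substantial expression.

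Selection could also have yielded cells with a different endogenous baseline, particularly if the line is clonal. That would require a lasting shift, whereas any interferon response to transfection or transduction should have subsided in an established line. You are also sampling at the time of infection, before rotavirus could affect expression.

I would expect actin-normalised IFITM3 to be about the same in the uninduced construct line and the parental line, with both at the endogenous background, which may be faint or undetectable with your antibody. Doxycycline should produce a large increase only in the construct line. Your planned blot will show any appreciable leak, although if both uninduced bands are near the detection limit, their numerical ratio will mean little.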